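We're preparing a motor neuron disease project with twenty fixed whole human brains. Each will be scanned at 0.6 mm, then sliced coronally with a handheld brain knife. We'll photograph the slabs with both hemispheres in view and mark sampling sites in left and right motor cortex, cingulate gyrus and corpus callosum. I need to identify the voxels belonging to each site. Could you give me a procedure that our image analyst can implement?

Build the procedure around a final fit that moves points in depth as well as across the photograph. Your knife cuts will generally match curved surfaces in the scans. An affine fit, even followed by an in-plane warp, leaves anatomy sampled too far forward or back, which could put a motor cortex site in the wrong tissue.

Have your analyst clear the backgrounds, mask damaged regions and produce 0.6 mm grayscale images. The quantity to minimize is the sum of Euclidean distances between eight-neighbor modality independent neighborhood descriptors in the photograph and resampled MRI. A bounded, gradient-free optimizer works for this sequence:

1. Set position and orientation by hand, then search rigid poses, coarse to fine, through 20 mm of depth and a 30° range on each axis.
2. Refine with a 3D affine transformation.
3. Spread about 32 control points evenly and fit their in-plane displacements.
4. Release the depth component and optimize all three components together. Through-plane shifts sometimes reach 6.5 mm, and that isn't a limit, so leave headroom.

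Review the gray-white outline on the MRI after each step, covering both sides and the midline, and screen the Jacobian for unreasonable stretching. Expect the final bilateral fit typically to look nearly perfect.

It can leave local mismatches if the interhemispheric fissure has closed since scanning. The hemispheres might slide front to back during cutting, but closure itself or a poor local optimum could also be responsible. This exception is supported by very little, judged visually, and its frequency is unknown.

For slabs with remaining mismatches, run the registration with the left hemisphere's 3D mask and again with the right. Combine the transformations using smooth weights, then recheck, paying particular attention to your callosal and cingulate sites. If nothing improves, inspect initialization and displacement bounds. For all slabs that already align throughout, take your voxels from the bilateral fit.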